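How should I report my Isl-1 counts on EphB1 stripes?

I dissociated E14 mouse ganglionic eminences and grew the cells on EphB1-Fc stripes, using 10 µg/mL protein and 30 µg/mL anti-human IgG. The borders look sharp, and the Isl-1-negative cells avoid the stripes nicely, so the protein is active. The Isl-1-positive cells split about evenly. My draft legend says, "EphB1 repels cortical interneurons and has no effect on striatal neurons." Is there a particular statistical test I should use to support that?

No test on those coverslips can support "no effect." You have enough EphB1-Fc to repel interneurons, but striatal neurons can detect that amount and still keep moving. At about five times the dose, you can expect them to collect on the stripes while the interneurons continue to stay off. I would repeat the experiment as follows.

1. Add the high dose, which is the change that matters most. Precluster 50 µg/mL EphB1-Fc with 80 µg/mL fluorescent anti-human IgG. You do not need five times the antibody. Run your existing mixture on cells from the same dissection.
2. Prepare two sets of Fc-only coverslips, each matching one condition in molarity and antibody concentration. These will show whether a heavier coating collects cells by itself.
3. Let the stripes adsorb for 30 minutes at 37°C, then cover them with laminin and poly-L-lysine. Seed roughly 750 cells/mm² and fix after two days.
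4. Keep Isl-1-positive and Isl-1-negative soma counts apart. Convert them to densities using the area of each stripe type, and report D_on/(D_on + D_off).
5. Adopt the dose at which striatal cells score above 0.5 and interneurons below it, provided the controls sit near 0.5.

Should the striatal score stay flat, compare phospho-Src (Tyr418) in those cells on and off the stripes. Weaker staining on EphB1 suggests that they sense it and that more protein is worth trying.

Before writing "stop signal," check motility with movies or with explant outgrowth scored by cell type, because sticky or attractive stripes also collect cells. Losing accumulation with 5 µM Src activator would add support. Stripe preference under the inhibitor PP2 is insufficient, since it can appear in both populations.

These amounts have not been optimized, and the two recipes also differ in antibody ratio. Recheck both whenever you change lot or surface. For now, your legend can say "no striatal preference was detected at 10 µg/mL."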